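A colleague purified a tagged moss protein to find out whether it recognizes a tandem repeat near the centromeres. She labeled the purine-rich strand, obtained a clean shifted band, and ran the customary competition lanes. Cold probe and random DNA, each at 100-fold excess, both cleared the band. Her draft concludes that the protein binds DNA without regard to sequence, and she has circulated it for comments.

The gel establishes DNA binding, but the conclusion goes too far. When protein is limiting and probe is saturating, the surviving signal is roughly 1/(1 + x/r), where x is the competitor excess and r is how many times more weakly it binds. At x = 100, an identical competitor leaves 1% and a tenfold weaker one leaves 9%. Both lanes can look empty. Moreover, the pyrimidine-rich strand was never offered and might bind far more tightly.

She should measure binding to the purine-rich strand, the pyrimidine-rich strand, their duplex and composition-matched scrambles, all of one length. Surface plasmon resonance would serve, with about 60 response units of each biotinylated DNA and a protein series bracketing each dissociation constant. She should also vary the repeat count within that length and test the tag alone.

Preference can then be stated as ratios of apparent dissociation constants, with lower bounds for constants too large to fit. Meanwhile, the draft should say that the protein binds DNA, including unrelated DNA in excess, and that its preference is unresolved.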